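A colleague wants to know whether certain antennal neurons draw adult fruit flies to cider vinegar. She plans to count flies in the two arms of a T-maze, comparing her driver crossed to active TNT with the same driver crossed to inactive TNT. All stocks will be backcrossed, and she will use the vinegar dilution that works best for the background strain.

This comparison would miss any impairment that the active TNT stock has on its own. In larvae offered 1% propionic acid, UAS-TNT controls can be poorly attracted despite backcrossing to w1118, which makes adults worth checking. Add each TNT line without the driver, and test all three controls alongside the background strain. If they match, retain the dilution. If any lags, try stronger vinegar, choosing the lowest concentration that clearly attracts all three. Then run the four genotypes together, and credit the neurons only if silenced flies fall below both driverless active TNT and the driver with inactive TNT.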